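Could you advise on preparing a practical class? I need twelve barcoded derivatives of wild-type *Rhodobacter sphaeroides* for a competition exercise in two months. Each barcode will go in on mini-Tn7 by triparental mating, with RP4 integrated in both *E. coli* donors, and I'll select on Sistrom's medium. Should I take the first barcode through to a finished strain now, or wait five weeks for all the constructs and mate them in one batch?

Take one through now. Batching stakes everything on a shared step whose yield you haven't measured. A procedure that serves well in other organisms may barely function in yours, and then every sample fails together, too late for repair.

Your shared step is the mating. In wild-type *R. sphaeroides*, the three-strain version can produce no integrants, even with transfer genes in both donors. You could end up with twelve empty plates and no class material.

Make that first attempt a four-strain mating, adding a pEVS104 helper that you can counterselect like the donors. It looks redundant, and its benefit is unexplained, but it recovers integrants. Use 400 µL per 1 mL of recipient, both at OD600 3, and try four hours and overnight. Also use the waiting weeks to introduce a pBBR1 plasmid constitutively expressing tnsABCD. Having transposase already present improves recovery substantially, so use that recipient for the batch. Afterwards, grow integrants without selection for a day and patch twenty of each to find plasmid-free clones.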